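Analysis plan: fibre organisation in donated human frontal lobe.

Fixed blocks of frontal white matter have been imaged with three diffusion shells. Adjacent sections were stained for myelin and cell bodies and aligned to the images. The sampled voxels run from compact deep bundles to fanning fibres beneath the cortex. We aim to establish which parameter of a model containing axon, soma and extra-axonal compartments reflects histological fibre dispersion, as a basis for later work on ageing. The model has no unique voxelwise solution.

**Rationale.** The primary analysis will enter all stain metrics simultaneously. Fanning regions are likely to be less myelinated, so an unadjusted dispersion slope would partly describe falling density. Both changes lower anisotropy, and the main distinction is a slight movement of the spherical mean that dispersion cannot produce. We would therefore expect an unadjusted analysis to favour, confidently, an exchange of axons for extra-axonal space.

**Variables.** Each stain will yield an area fraction and a structure tensor dispersion, and we will tabulate the correlations among all four. The outcomes Y will be the l=0 and l=2 rotational invariants of each shell.

**Estimation.** In Y = Xβ, X will contain the four centred metrics and an intercept representing baseline signal. Each effect will be expressed as Δy = βδ, with δ spanning that metric's 0.1th to 99.9th percentiles. A voxel bootstrap will provide the covariance C.

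**Attribution.** We will sample about 20,000 parameter sets from priors for fixed human tissue. Parameters will be perturbed in turn, with fractions exchanged pairwise to preserve their sum. The mean μ and covariance Σ of the signal derivative will be learned as functions of baseline. Each candidate's likelihood, Δy ~ N(aμ, a²Σ + C), will be integrated over signed change size a and normalised across candidates.

**Checks.** Single-metric fits will serve only to reveal shared variance through a change of winner. We will overlay observed and predicted patterns and calculate chi-squared distances. A dispersion attribution will require essentially unchanged means in all three shells. Poor matches will be recorded as unexplained, whatever their probability. Cell-stain dispersion will not replace missing myelin measurements.

**Limitations.** Support for this procedure is narrow, so we will first test recovery of known simulated changes at our b-values. It considers one parameter or fraction exchange at a time, and unstained structures remain uncontrolled.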